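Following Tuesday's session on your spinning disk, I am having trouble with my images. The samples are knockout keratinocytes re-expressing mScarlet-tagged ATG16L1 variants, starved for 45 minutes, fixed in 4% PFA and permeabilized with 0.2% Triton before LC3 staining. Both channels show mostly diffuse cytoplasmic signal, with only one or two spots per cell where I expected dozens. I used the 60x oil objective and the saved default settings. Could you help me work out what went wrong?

My first suspect is the Triton, which can extract LC3 from membranes and leave few puncta. The mScarlet may be less abnormal than it looks, since ATG16L1 is mostly cytosolic and visits forming autophagosomes only briefly. These are the causes I would consider, in order:

- Permeabilization may have stripped the signal. After 10 to 15 minutes in PFA, use 50 µg/mL digitonin for 5 minutes instead. Methanol at −20 °C for 10 minutes also works well for LC3, but can dim mScarlet, so you may need an anti-RFP antibody.

- Too few autophagosomes may have accumulated. Wash twice to remove growth medium, then starve in EBSS for two hours, adding 100 nM bafilomycin A1. This builds up LC3 puncta, but will not increase ATG16L1 spots.

- The constructs may not be rescuing. Excess ATG16L1 both masks puncta and inhibits autophagy, so choose dim cells or sort for low expression. Some variants may also be inactive, making wild-type rescue the essential comparison. If any are WD40 deletions, losing one repeat breaks the propeller and can nearly abolish LC3 lipidation, while losing the whole domain can delay it by hours. This may not hold in every cell type, so check such variants beside wild type by blotting for LC3-II at 0, 1, 3, 6 and 12 hours of starvation, with and without bafilomycin, to tell slow from inactive.

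- The default settings may be missing spots. Take stacks through the whole cell at 0.3 µm steps without binning, starting at 100 to 300 ms exposures and avoiding saturation. Set the display range manually, too.

The quickest way to separate these is to starve parental, knockout and wild-type rescue cells with bafilomycin, then compare Triton and digitonin on duplicate coverslips. If puncta appear only with digitonin, it was the permeabilization, and if they appear with both, it was probably the original treatment, the imaging or the variants themselves. Puncta in parental cells but not in the rescue point to expression level or the tag. Before that, you could reimage an existing slide as a stack, which takes only minutes.

If even the parental cells stay diffuse, blot for LC3-II with and without bafilomycin. A clear increase means autophagy is working, and I would then switch to an LC3 antibody validated for immunofluorescence. WIPI2 staining is a useful independent check that starvation worked.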